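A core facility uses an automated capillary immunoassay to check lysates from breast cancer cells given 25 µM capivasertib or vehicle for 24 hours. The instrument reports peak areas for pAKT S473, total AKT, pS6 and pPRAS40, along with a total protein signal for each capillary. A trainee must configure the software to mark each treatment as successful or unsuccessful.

Question 1. Which signal should the software use to judge sample input?

It should use total protein. Total AKT looks like a natural reference, but prolonged exposure to an ATP-competitive AKT inhibitor can deplete it. Demanding a steady AKT peak could exclude well-inhibited samples on any instrument.

Question 2. Suppose that input is equal, total AKT halves and pAKT stays level. What does pAKT/total AKT show?

The ratio doubles although no extra pAKT is present. Report each target separately as (target area/total protein in treated cells) divided by (target area/total protein in vehicle).

Question 3. What rule should the trainee enter, and where do its limits come from?

A sample passes when input is even and both pS6 and pPRAS40 are reduced against matched vehicle. Total AKT may be lower or unchanged. Limits come from about three independent pilots and should accept treated samples while rejecting comparisons between vehicles. Those pilots also establish the direction of pAKT, which usually climbs with capivasertib but does not always do so across this drug class.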